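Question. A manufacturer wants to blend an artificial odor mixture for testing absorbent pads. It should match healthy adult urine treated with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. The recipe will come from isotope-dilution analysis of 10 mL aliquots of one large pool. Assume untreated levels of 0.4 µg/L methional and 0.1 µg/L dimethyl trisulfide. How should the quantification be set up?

Model answer. Variation between donors would usually be troublesome, but here a single pool defines the target. The difficulty is that the working range must be chosen for a treated mixture when only its starting composition is given. Inspecting the analytes for susceptible groups is an unreliable shortcut, because yield depends on all their possible precursors, including those that nobody has identified.

Neither odorant has an evident site for conjugation, so that shortcut would suggest spikes of 4 ng and 1 ng. Both would be much too small, and the recipe would rest on extrapolated values for two potent odorants.

It is an unexplained observation that this treatment multiplies methional by about 11 and dimethyl trisulfide by about 16, and such observations should take precedence over functional groups. Multiplying concentration by volume by these factors gives 44 ng of labeled methional and 16 ng of labeled dimethyl trisulfide. Add them after incubation, stir with dichloromethane for 30 minutes, and isolate by solvent-assisted flavor evaporation. Calibrate from 1:5 to 5:1, and refine the spikes toward 1:1 on a trial aliquot before fixing the recipe.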